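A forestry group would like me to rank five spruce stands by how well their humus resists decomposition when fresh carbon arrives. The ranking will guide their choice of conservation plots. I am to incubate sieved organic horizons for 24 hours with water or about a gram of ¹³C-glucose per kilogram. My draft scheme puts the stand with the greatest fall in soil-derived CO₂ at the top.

My top stand might be one where breakdown accelerates. With this much glucose, spruce humus respires less native carbon on the first day but mineralises several times more nitrogen, more likely drawn from organic matter than from the microbes' own stocks.

For each stand I will therefore add pool dilution jars, in triplicate, with water, a realistic dose and the full dose. All jars get identical moisture and ¹⁵N-ammonium. KCl extracts at 0, 4 and 24 hours will give the ammonium-N pool, M, and its atom% excess, E. Provided ammonium remains measurable, gross mineralisation over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). I will subtract the controls from each flux separately.

If they diverge, I can safely write, “Glucose reduced native respiration and increased gross nitrogen mineralisation, consistent with nitrogen mining.” Writing “this humus was protected” would overreach, as would “this humus decayed faster”. Those claims need biomass nitrogen and a direct measure such as protein depolymerisation. In that event, I will give the group both fluxes and hold back the ranking.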